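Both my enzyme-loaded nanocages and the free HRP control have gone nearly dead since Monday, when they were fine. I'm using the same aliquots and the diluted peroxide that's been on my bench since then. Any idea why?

The diluted peroxide is my best bet, since both samples share it and it decays on the bench, especially with light or trace metals. Make a fresh dilution from refrigerated stock and compare old and new using free HRP. If activity returns, dilute it daily.

If it doesn't, change one thing at a time:

- Remake the substrate and buffer, making sure the pH is right and there is no azide, which inhibits HRP.
- Try an untouched HRP aliquot, since dilute enzyme loses activity through adsorption and repeated thawing. If only this works, your cages may have suffered too.
- Check the peroxide stock. A 1:1000 dilution of 30% should read about 0.43 at 240 nm in a 1 cm quartz cuvette.

Save the cages until the control works again.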